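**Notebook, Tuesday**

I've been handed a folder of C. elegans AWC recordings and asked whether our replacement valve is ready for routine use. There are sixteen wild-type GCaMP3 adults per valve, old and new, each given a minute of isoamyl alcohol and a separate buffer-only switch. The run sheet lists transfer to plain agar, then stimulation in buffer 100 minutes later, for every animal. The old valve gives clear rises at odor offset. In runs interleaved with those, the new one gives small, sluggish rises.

My first thought is slow odor clearance. Before blaming hardware, could the worms explain it? They could if the new-valve animals had come directly off their lawn. Fed wild-type adults can show practically no offset response to a pulse this short, which would make a good valve look faulty.

But the sheet puts every animal at 100 minutes without food, and the old-valve group shows that this was long enough. Feeding history doesn't separate the groups. I'll troubleshoot delivery as I normally would.

First I'll calculate (F − F₀)/F₀ with one fixed baseline window, then plot individual peaks and rise times for each valve against its buffer controls. Next I'll run dye through the odor line and time its clearance at the nose position. If the new valve clears slowly, I'll inspect its tubing and fittings, and keep it out of service until it matches the old one.

Reports on the feeding effect are mixed, so anyone planning to use fed worms on this rig should check them against starved ones. Today's job is the valve.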